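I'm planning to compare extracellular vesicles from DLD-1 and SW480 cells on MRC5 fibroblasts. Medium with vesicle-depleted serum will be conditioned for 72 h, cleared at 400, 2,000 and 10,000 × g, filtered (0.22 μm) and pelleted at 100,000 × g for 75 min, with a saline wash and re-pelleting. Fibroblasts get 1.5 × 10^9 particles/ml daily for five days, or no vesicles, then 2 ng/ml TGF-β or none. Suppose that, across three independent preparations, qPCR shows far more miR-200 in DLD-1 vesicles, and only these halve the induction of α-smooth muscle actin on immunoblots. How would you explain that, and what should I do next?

Let's follow the miR-200. It starts in the cells, and epithelial DLD-1 should make more than the more mesenchymal SW480. Over 72 hours it leaves in vesicles, on proteins and in debris from dying cells. Our clearing spins and filter remove debris and large vesicles, and the wash removes most soluble protein, but some aggregates still pellet. Could residual serum RNA explain the difference? That is unlikely, since both lines get the same medium. Non-vesicular material from DLD-1 is harder to exclude.

Next we add the pellet to fibroblasts. Assuming roughly 100,000 cells per ml, we offer 15,000 particles per cell daily. At an illustrative one copy per ten to a hundred particles, that is 150 to 1,500 copies. Some stay in the medium, some stick to the surface, and much of what enters ends up in lysosomes. Repression probably needs around a hundred cytoplasmic copies or more, so five doses could suffice, but only with good loading and delivery. Relative qPCR cannot tell us that.

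Whatever reaches Argonaute can repress ZEB1 and ZEB2, weakening the TGF-β-driven myofibroblast programme and lowering the actin band. However, other cargo travels along, and vesicle surface proteins could bind TGF-β before it signals. The SW480 control excludes a generic particle effect, but not one specific to DLD-1.

So our working explanation is that DLD-1 vesicles deliver miR-200, which restrains differentiation through ZEB1, although the evidence for that cargo is still correlative. Next, we should transfect MRC5 with miR-200 family inhibitors, covering both seed groups, and see whether full actin induction returns. We should also test whether vesicles from miR-200-overexpressing SW480 gain the activity. Alongside, we count copies in size-exclusion fractions after protease and RNase, with and without detergent, and check that recipient ZEB1 falls. If the inhibitors fail to rescue, we check early SMAD2 phosphorylation for TGF-β interception.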